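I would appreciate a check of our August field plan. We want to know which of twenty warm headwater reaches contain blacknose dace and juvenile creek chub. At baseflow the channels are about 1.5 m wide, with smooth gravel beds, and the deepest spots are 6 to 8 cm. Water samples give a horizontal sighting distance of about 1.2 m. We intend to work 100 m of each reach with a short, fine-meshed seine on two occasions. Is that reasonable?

Your maximum depth of 6 to 8 cm settles the choice, because there is nowhere to submerge a mask properly. In deeper streams with visibility above 1 m, I would recommend snorkeling for dace and chub, since a small seine often misses fish that an observer can see. That benefit builds with depth up to roughly 0.4 m. Your reaches offer no usable underwater view, so go ahead with the seine.

Work through all the habitat in each 100 m reach using short hauls, keeping the lead line tight to the gravel. Identify the catch, release it promptly, and use similar effort on the second visit. Record clarity, depth, velocity and temperature each time, since cloudier water and faster current can reduce detection.

Then fit an occupancy model to estimate per-visit detection p for each species. Two independent visits miss an occupied reach with probability (1 − p)², which would be 25% if p were 0.5. Check the uncertainty interval, and schedule another round if that risk is too high for your map.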